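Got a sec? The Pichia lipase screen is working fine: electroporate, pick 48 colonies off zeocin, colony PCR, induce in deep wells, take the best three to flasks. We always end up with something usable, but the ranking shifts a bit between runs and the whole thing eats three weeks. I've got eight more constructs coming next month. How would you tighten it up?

I'd drop the colony PCR and put that effort into replicating the activity screen. Most zeocin-resistant colonies carry the construct, and the assay tells you which ones express, so only the finalists need PCR.

The shifting ranks probably reflect uneven growth, aeration and evaporation among clones that are fairly similar. Grow precultures to saturation so they start induction evenly, keep volumes to about 0.5 mL in square 2 mL wells, and use breathable seals with fast, humidified shaking. Feed methanol to 0.5 to 1% on a fixed schedule. Read initial rates, normalise to OD600 and include the same reference clone in several wells of every plate.

Screen once, then retest the top six in triplicate in scattered positions. Streak those to single colonies in parallel, since mixed transformants also shift rankings. If the top few are within replicate error, any will do, and you can take just two to flasks.

For next month, run all eight together, two constructs per plate with about 40 clones each plus controls, and prepare the linearised DNA beforehand. Each round will still take two to three weeks, but you'll only need one. A 48-hour induction is often enough for ranking, which you can check on your current clones. If you want higher expressers, plate some of each transformation on 500 to 1,000 µg/mL zeocin to enrich for multicopy integrants.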